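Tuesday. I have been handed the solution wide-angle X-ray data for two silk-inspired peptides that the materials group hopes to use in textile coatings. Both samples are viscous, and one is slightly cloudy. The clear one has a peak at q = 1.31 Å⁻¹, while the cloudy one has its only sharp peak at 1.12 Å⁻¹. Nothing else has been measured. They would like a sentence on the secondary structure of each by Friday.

Reflections come from the whole lattice, so β-sheet fibrils can lack the 4.8 Å strand peak. Using d = 2π/q, I get 4.8 Å for the clear sample and 5.6 Å for the cloudy one. The latter could be sheet stacking, even below the usual 8–12 Å, though that assignment is tentative. I'll request imaging and infrared spectra of matched, trifluoroacetate-free samples in D₂O, looking for fibrils and a narrow band near 1620 cm⁻¹. Meanwhile, I'll write that the first pattern supports β-sheets and the second indicates different packing without excluding them.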